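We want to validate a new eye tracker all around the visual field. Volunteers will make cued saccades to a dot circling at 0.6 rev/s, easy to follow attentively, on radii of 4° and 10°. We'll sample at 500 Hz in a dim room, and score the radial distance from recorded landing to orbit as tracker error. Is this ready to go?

You're using a behaviour as your reference standard at a speed approved only for attention. Being able to follow something doesn't guarantee accurate aim, and any error in a reference gets charged to the instrument.

Saccades to revolving dots really do fall short, for unknown reasons, well below the tracking limit. The loss appears to follow linear speed, which is 15 and 38°/s in your design. Expect gains (amplitude over radius) near 0.87 and 0.77, so a perfect tracker would seem over 2° wrong on the outer orbit.

Set speeds from tolerable gain instead. A gain of 0.85 allows about 20°/s, or 0.8 rev/s at 4° and 0.32 at 10°, subject to a pilot. Even that leaves 1.5° of undershoot at 10°, too much for validation. For your purpose, stop the dot and measure once gaze has settled on it.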